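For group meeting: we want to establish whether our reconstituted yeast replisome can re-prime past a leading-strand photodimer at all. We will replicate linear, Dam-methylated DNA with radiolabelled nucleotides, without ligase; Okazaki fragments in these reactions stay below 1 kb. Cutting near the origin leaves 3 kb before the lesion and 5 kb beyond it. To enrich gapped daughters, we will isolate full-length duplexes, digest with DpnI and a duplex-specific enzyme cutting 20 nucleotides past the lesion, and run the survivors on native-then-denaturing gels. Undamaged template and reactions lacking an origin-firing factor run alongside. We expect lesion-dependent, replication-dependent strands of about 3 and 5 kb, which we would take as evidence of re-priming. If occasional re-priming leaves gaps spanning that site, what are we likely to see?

The case rests on whether a re-primed daughter survives the enrichment and whether anything else could mimic it. Leading-strand synthesis should stop at the dimer, leaving a labelled 3 kb strand. Re-priming downstream would then produce a second strand running to the template end. Both remain annealed to one continuous parental strand, so the molecule should be recovered at approximately full length.

DpnI removes fully methylated, unreplicated DNA, including molecules labelled by repair synthesis. The daughter is hemimethylated and should largely resist an ordinary digest. The second enzyme cannot cut a site within a single-stranded gap, so the desired molecule survives that too. Re-priming very close to the lesion could restore the site and escape detection, but that limits a negative result without undermining a positive one.

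The lagging-strand sister is the first possible mimic. It should be cut at its duplex site, and any that escapes will release unligated fragments below 1 kb. The same size limit prevents Okazaki synthesis on the damaged strand from supplying a 5 kb product.

Direct lesion bypass deserves more attention, because cutting a continuous daughter would give almost exactly 3 and 5 kb. Those pieces would separate in the native dimension, however, whereas the strands of a gapped daughter travel together near 8 kb. An uncut bypass product would remain 8 kb on denaturation. A stalled daughter with a long single-stranded tail could also survive, but would supply only the 3 kb strand. Finally, the undamaged and firing-deficient reactions test for lesion-independent breakage and origin-independent synthesis.

None of these alternatives accounts for the predicted pair. I would expect a fairly sharp 3 kb strand and a broader signal at or somewhat below 5 kb, shortened by the gap, both descending from the near-full-length native position. They may be faint if re-priming is rare, and stalled molecules may add to the 3 kb signal. That pattern, with the stated dependencies, would support re-priming, and I recommend proceeding as planned.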